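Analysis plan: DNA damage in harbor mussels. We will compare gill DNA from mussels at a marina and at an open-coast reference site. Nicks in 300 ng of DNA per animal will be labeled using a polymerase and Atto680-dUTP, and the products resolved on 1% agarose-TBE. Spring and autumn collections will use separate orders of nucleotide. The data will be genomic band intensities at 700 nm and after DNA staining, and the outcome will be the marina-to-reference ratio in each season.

Ordinarily, reactions would be loaded directly and all band fluorescence counted as incorporation, but some Atto680-dUTP batches contain fluorescent impurities that run just behind DNA. Background shared by both sites would shrink their apparent difference, and a change of batch could pass for a seasonal effect.

Each batch will therefore be tested in an unpurified reaction containing mussel DNA and the usual dye, without polymerase. We will load directly only if its fluorescence around the DNA band is negligible beside our weakest sample. Otherwise, all stopped reactions, controls included, will pass through P30 spin columns.

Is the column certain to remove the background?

No. It is a workable cleanup, but experience is limited and the material is unidentified. We will confirm it with a polymerase-free reaction that has been through the column, and try another batch or dye if background persists.

Gels will be scanned before staining, and each band's fluorescence divided by its DNA signal to allow for unequal recovery. A season's ratio will be reported only when its identically handled control is negligible beside the weakest sample.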